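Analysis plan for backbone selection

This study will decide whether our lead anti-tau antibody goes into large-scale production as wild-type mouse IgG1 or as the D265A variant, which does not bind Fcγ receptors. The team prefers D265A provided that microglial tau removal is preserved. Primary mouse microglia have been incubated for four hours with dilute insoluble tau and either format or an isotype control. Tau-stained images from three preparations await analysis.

Removal will be scored within each preparation as 1 − S(format)/S(isotype), where S is above-background tau spot area per viable cell. D265A will qualify only if it preserves the wild type's lowering. Brighter cells will not count in its favour, because complexes can enter without Fcγ receptors yet be poorly degraded. Effectorless antibody may thus double staining while functional IgG1 halves it, making brightness select the wrong backbone. As evidence is limited, we will check that receptor blockade reverses any wild-type lowering before ordering production.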